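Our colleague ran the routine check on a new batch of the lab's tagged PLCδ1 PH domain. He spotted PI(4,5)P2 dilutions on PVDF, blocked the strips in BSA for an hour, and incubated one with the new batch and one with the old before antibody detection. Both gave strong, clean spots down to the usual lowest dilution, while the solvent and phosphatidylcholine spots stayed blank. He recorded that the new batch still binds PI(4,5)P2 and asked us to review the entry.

Most people would block first and then add the protein, as he did, and here that is fine. This order becomes a concern when expected lipid spots are faint, erratic or missing, because pre-blocking can suppress binding. The remedy then is to put the dried strip directly into fresh blocker containing the protein. His spots, however, are strong down to the usual lowest dilution, with clean negative controls, so the signal he needs is plainly there. An assay that works this well need not change. We should approve the entry and keep the protocol.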